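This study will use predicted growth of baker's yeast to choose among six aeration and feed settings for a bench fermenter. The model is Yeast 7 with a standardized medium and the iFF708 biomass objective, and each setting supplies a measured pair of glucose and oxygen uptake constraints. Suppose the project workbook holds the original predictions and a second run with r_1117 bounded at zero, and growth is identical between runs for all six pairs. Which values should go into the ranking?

The ranking will use the original predictions.

The concern with this model, medium and objective is excess aerobic growth at high glucose-to-oxygen uptake ratios. Even with both uptakes constrained, Yeast 7 can send a large flux around a loop involving the mitochondrial aspartate transport reaction r_1117. Yeast 6 and iAZ900 share the problem. The standard response is to keep both constraints and set that reaction's bounds to (0, 0) before considering ATP maintenance.

Here, the workbook already answers whether that matters. If an optimum depended on the loop, closing r_1117 would lower it. Growth is the same with the reaction open and closed at every uptake pair to be ranked, including the one with the highest ratio. The reaction therefore does not inflate any of these six predictions, and it cannot account for any gap between them and measured growth.

The report will list the uptake pairs and note the agreement between runs. We will order the six settings by their original growth values and proceed with selection.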